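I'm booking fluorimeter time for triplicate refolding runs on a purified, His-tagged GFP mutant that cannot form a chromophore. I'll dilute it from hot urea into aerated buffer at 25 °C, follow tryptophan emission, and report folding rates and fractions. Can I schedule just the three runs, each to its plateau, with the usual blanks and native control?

Your schedule assumes that every phase belongs to folding. When an analysis has no place for some other source of signal, that source contaminates the numbers reported. With ordinary GFP, some 10–20% of green recovery can arrive at about 0.02 min⁻¹, probably from immature chromophores maturing. That calls for long recordings and a matching dithionite reoxidation experiment, so that the phase can be identified and excluded.

It requires a protein capable of maturing, though. Yours makes no chromophore, so it has no maturation phase and nothing to reoxidise. Book the three runs and their controls, fit as many exponentials as the traces support, and calculate the fractions from all the amplitudes in the normal way.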